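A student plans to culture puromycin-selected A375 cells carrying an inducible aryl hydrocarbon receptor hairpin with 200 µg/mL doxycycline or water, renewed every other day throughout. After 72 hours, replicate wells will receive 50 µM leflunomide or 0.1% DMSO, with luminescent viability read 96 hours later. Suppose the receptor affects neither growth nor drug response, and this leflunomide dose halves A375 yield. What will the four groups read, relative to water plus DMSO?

If the inducer were inert, I would expect 100% with either water or doxycycline plus DMSO, and 50% in both leflunomide groups. The water and matched 0.1% DMSO should do little. Hairpin and any reporter expression could burden the cells, but I would expect only a modest effect.

The doxycycline concentration is another matter. At 200 µg/mL, roughly 400 µM, it is about a hundred times a usual inducing dose or more. Doxycycline inhibits mitochondrial ribosomes at a few to tens of micrograms per millilitre, and these cells face seven days of renewed exposure. They should lose respiratory capacity, stop growing and probably die in substantial numbers, regardless of the hairpin. An ATP-based luminescent signal will fall accordingly.

That injury also overlaps with leflunomide's action, because dihydroorotate dehydrogenase needs the respiratory chain to reoxidise ubiquinone. Cells that are already arrested have little growth left to lose, so normalising to doxycycline alone could make knockdown appear to confer resistance.

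I expect water plus DMSO to read 100% and water plus leflunomide about 50%. Doxycycline plus DMSO should read far below 100%, as a rough estimate under 20% and possibly near background, with doxycycline plus leflunomide similar or somewhat lower. The student should check whether 200 ng/mL was intended, titrate to the lowest dose giving knockdown, usually around 0.1 to 1 µg/mL, and include a doxycycline-treated non-targeting hairpin. Only then would I expect approximately 100%, 50%, 100% and 50%.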